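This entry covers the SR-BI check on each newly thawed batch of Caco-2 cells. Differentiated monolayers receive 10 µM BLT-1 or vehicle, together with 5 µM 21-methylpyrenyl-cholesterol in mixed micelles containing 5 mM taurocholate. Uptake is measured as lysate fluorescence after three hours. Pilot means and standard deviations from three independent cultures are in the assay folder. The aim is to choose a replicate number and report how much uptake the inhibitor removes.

A hasty result would count probe left on the cell surface as uptake, or count neighbouring wells as independent cultures. Ordinary washing and replication deal with both.

A deeper problem arises when the tracer is 22-NBD-cholesterol. In micelle-fed Caco-2 cells, its signal can stay at the vehicle level under BLT-1, however many replicates are run. It also needs validation as a passive control, since high-dose ezetimibe in Caco-2 and SR-BI deletion in mouse macrophages can lower its uptake. This assay uses the carrier-dependent pyrene probe in micelles, so that problem is absent and the standard comparison applies.

1. Calculate replicates from the pilot. For 80% power at a two-sided 5% level, start with n = 16 × (SD/difference)² cultures per group, using the smallest difference that matters. Confirm small values with a t-based calculation, because the shortcut underestimates them.

2. Distribute treatments across the plate and match the solvent concentration, so that position and vehicle cannot mimic inhibition.

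3. Feed both groups from one micelle preparation for three hours. Keep taurocholate at 5 mM, because delivery depends strongly on it.

4. Wash with buffer containing 2 mM taurocholate to remove loosely bound probe.

5. Lyse in 0.5% SDS and read at 330 nm excitation and 400 nm emission. Make standards in lysate so that they share the samples' background.

6. Subtract probe-free blanks and normalize to protein, so that cell loss is not mistaken for inhibition. Average the wells within each culture.

7. Report 100 × (1 − treated/vehicle) with a confidence interval as the percentage of uptake sensitive to BLT-1. Expect roughly 60% or more. That figure rests on limited evidence and results vary among labs, so check it against the pilot.

8. If uptake does not fall, test the inhibitor stock and SR-BI expression, since either could explain a failed batch.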